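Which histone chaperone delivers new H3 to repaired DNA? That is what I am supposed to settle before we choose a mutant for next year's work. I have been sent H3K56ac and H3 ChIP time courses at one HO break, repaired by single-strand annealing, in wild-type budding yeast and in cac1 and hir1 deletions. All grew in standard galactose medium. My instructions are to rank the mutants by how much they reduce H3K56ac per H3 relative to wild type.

A ranking needs a wild-type rise for the mutants to lose, and these cultures probably have none. Sirtuins seem to wipe the mark from incoming H3 before it accumulates, checkpoint activation notwithstanding. Three level curves could lead me to dismiss a chaperone that matters.

For now I'll compare total H3 recovery against repair progress. For the ranking, I'll regrow each strain with and without 25 mM nicotinamide, blocking sirtuins from before reassembly until sampling ends. I'll measure cutting, repair and Rad53 phosphorylation in every culture and collect densely around its own product appearance. The rescued signal is temporary, so a slowly repairing mutant could look defective at a fixed hour.

Then I'll take (H3K56ac IP/input)/(H3 IP/input) relative to the uncut start, graphing a site about 0.6 kb away and an intact locus individually. Only if treated wild type shows a break-specific pulse will I compare the mutants' pulses with it. The basis for expecting one is slim and may not extend to our background, so wild type goes first.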